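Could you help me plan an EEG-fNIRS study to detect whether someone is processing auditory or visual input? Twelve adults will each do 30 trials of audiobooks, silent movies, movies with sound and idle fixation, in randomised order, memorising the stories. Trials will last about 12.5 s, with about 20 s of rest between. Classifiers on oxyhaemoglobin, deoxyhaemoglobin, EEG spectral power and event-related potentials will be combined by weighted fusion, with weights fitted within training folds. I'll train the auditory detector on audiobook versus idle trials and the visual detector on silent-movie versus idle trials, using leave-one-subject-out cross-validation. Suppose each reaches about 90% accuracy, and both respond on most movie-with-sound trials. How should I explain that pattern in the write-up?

Consider what each detector has to learn to succeed. Audiobooks and silent movies both differ from idle fixation in attention, story comprehension and memorisation. Those demands alter EEG power, cortical haemodynamics and scalp blood flow, plausibly enough to give 90% accuracy on their own. Real auditory and visual responses are probably present too, but nothing in your training forces the classifiers to prefer them, and leaving out subjects won't help because everyone shares the same confound.

Movies with sound can't settle this. Two sensory detectors would both respond, but so would two detectors of general engagement.

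Your design already contains the deciding test. In held-out subjects, apply the auditory detector to silent movies and the visual detector to audiobooks. Specific detectors should respond about as rarely as they do to idle trials, though I would expect appreciable cross-responding. Then retrain with audiobooks and movies with sound against silent movies and idle for hearing, and the corresponding split for vision, reporting response rates for all four conditions.

For now, write that each detector distinguishes its task from idle and generalises to audiovisual trials. Claim separate detection of hearing and seeing only if each also rejects the other modality.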